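Read hastily, paired pipette recordings say that rat CA3 neurons hardly connect. Yet voltage imaging can find many more connections. The approaching pipettes possibly spill nucleotides that quiet synapses beforehand, and a clean trace wouldn't reveal it.

My other reading concerned bafilomycin, which blocks degradation so that autophagy can be measured. It also switches on an upstream signal in fed cells, probably through oxidative stress, so the supposed resting sample is already stimulated. The drug alters the starting state, and the pipettes may do so too.

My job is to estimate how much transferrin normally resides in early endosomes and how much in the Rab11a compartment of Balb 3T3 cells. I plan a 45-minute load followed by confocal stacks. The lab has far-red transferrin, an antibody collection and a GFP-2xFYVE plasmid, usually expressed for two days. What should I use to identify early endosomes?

The plasmid would put a binding agent on live machinery long before I looked, and machinery that is occupied may work differently. It would be my pipette, acting before the recording, and my bafilomycin, changing a step I thought untouched. By sequestering PI3P, it starves the central compartment of supply. I would overestimate the early endosomal share and underestimate the Rab11a share.

The particular fact to remember is that expressed 2xFYVE and PX probes can mimic Vps34 inhibition in these cells, eliminating the pericentriolar cluster. Transferrin still exits normally, apparently straight from early endosomes, and even dimmer cells lose its central accumulation. So neither a release curve nor a brightness cutoff would protect me. I'll leave the cells untransfected, fix them after loading, stain endogenous EEA1 and Rab11a, and calculate transferrin's three-dimensional Manders overlap with each.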